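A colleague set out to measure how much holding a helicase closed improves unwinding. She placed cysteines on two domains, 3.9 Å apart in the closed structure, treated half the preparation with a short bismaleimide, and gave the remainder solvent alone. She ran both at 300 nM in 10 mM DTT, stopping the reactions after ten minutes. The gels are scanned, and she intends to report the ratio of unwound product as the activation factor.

The ratio should wait, because the solvent control must be presumed locked until shown otherwise. Thiols this close can oxidize to a disulfide that holds the same conformation as the crosslinker, and 10 mM DTT may not open it.

The error can be large. If a fraction f is already locked, activities add linearly and both locks work equally well, apparent activation is at most 1/f. With half the control locked, even an enormous effect looks twofold or less. She should repeat the experiment as follows.

1. Design for a fast control. Try 10–500 nM enzyme and sample within the first minute, since at 40 base pairs per second a kilobase takes about 25 seconds after loading. Long, blunt duplexes may need single-stranded DNA binding protein.
2. Remake the crosslinked sample. Maleimides need free thiols, so reduce thoroughly, remove the reductant and crosslink at once.
3. Run the decisive comparison, with untreated mutant, crosslinked mutant and wild type each in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The bismaleimide bridge resists reduction, so loss from the untreated mutant alone indicates a disulfide. Loss from all three suggests general inhibition.
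4. Select the lowest concentration and incubation time that bring untreated/crosslinked activity to a low plateau. Begin with 100 mM at pH 8 for 30–60 minutes at room temperature, an untested starting point.
5. Hold both samples at the selected concentration throughout unwinding, because dilution or desalting may allow reoxidation. If the assay suffers, substitute a single-cysteine variant in the same background, or cap the reduced cysteines and use that variant to check that capping is harmless.
6. Acid-quench protein from the final assay mixture, alkylate it under denaturing conditions, and examine it by mass spectrometry or a nonreducing gel with oxidized and reduced standards.

She may need upwards of 50 mM DTT. That figure rests on indirect evidence from one helicase in an assay normally run hot, so her own titration must decide.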